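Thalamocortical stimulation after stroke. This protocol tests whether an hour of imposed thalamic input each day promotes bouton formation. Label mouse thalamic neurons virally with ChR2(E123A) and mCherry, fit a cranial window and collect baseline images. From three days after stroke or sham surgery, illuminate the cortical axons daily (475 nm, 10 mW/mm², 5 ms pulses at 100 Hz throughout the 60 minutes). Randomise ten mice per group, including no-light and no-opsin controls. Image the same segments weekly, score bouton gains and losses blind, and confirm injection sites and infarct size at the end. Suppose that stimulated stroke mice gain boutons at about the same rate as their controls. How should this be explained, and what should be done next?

A null result is informative only if the axons delivered the intended input. This schedule gives 360,000 pulses an hour without rest. Although E123A closes quickly enough for fast stimulation, it cannot make axons and synapses sustain 100 Hz for that long. Spiking is likely to become unreliable, and transmitter release should fall steeply within seconds as vesicles are depleted. The light is also on half the time, averaging 5 mW/mm², which may warm the tissue. The no-opsin group controls for illumination, but neither it nor the histology shows that transmission continued.

Record light-evoked cortical responses throughout a session, using no-opsin mice to identify light artefacts, and check temperature. Compare the present schedule with a gentler one, such as 5 Hz for one second in every five. The likeliest explanation is that stimulation failed to provide an hour of effective input, so the hypothesis remains untested. Repeat the experiment with an intermittent pattern that still evokes responses at 60 minutes.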